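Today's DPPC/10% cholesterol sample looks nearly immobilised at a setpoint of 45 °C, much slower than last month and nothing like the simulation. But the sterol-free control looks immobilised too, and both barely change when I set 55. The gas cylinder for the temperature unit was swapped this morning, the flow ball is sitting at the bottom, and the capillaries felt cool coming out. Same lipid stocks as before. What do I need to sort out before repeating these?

Restore the gas flow first. With the ball at the bottom, heat is not reaching the capillaries, so both samples were probably near room temperature, well below DPPC's 41 °C transition.

Switch the heater off, since it can burn out without flow. Check that the cylinder holds the right gas and has pressure, then check the regulator, valves and tubing for closures, leaks or kinks. Set the specified flow before heating again, and reset any tripped interlock.

Verify 45 °C with a thermocouple at the sample position. If it stays cool with good flow, have the heater and sensor checked. Then equilibrate the control for 5 to 10 minutes and confirm it matches last month's fluid spectrum. Your samples should be reusable if they haven't dried out.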